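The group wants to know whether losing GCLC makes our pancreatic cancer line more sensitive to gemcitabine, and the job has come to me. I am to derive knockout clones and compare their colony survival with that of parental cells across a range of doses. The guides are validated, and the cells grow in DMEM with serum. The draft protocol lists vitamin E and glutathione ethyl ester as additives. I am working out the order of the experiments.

A rushed comparison could blame gemcitabine for deaths caused by the medium, or use vigorous clones that never lost GCLC. True knockouts in this cancer type die predominantly by apoptosis, so vitamin E addresses the wrong process. I also cannot count on the ester to restore their glutathione. The medium has to come first.

1. For each 50 mL, I will freshly dissolve 46 mg of plain reduced glutathione in water and add it with 91 µL of 55 mM β-mercaptoethanol. That gives 3 mM and 100 µM, which are working doses rather than established optima. Glutathione alone would look adequate on day four but leave almost no colonies.
2. I will keep both present from sorting onward. As untested precautions, I will start at transfection and refresh every two to three days.
3. I will save small, late colonies and verify them by sequencing and immunoblotting. Intracellular glutathione should remain depleted even when the medium works.
4. Experience elsewhere is mixed, so I will check how my clones die. After removing the supplements, I will follow viability and BODIPY C11 oxidation for 96 hours with no addition, the combination, 10 µM vitamin E or 20 µM Q-VD-OPh, alongside a ferroptosis-positive control. I expect full survival with the combination, partial rescue with Q-VD-OPh and none with vitamin E. If peroxides rise and vitamin E rescues, I will add ferroptosis protection.
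5. I will seed 1,000–3,000 knockout cells per 60 mm dish and count colonies on days 10 and 17, judging any alternative medium against the combination.
6. Only then will I test gemcitabine, giving both genotypes the same supplements. Knockouts clone less efficiently anyway, so I will divide each treated plating efficiency by that line's untreated value. My conclusion will apply to cells in this supplemented medium.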